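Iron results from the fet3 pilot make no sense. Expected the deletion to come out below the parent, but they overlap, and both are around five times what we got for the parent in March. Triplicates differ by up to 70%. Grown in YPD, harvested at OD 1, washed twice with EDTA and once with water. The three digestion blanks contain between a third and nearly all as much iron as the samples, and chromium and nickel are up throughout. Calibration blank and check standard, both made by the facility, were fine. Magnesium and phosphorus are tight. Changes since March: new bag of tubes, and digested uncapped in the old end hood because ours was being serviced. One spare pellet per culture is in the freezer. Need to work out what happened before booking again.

My best bet is stainless steel contamination from the old hood falling into the uncapped tubes. Iron, chromium and nickel together point to steel, and the dirty digestion blanks with clean facility solutions put it in my preparation. Tight magnesium and phosphorus argue against harvesting errors. The new tubes come second, and my acid a distant third, since it should raise all blanks evenly.

The blanks vary too much to subtract, so this run says nothing about fet3. Before touching the spare pellets, I'll ask the facility to read iron, chromium and nickel in triplicate blanks:

- New tubes heated uncapped in each hood will test the location.
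- New and old-stock or acid-washed tubes, heated loosely capped in our hood, will test the bag.
- Unheated acid diluted in clean tubes will test the reagent.

If it's the hood, I'll digest loosely capped in ours, or ask the facility to do it. If it's the tubes, I'll soak them overnight in 10% nitric acid and rinse with ultrapure water. Dirty acid gets replaced with fresh trace-metal grade.

I'll digest the spares once blanks are consistently below a tenth of the March parent signal. If the strains still overlap, that could be real, because Fet4 can supply iron in YPD. I'd then regrow both under mild iron limitation. I'll also have molybdenum read in the clean digests, since it can rise in fet3 cells in synthetic medium while iron looks normal, though that may not hold in log-phase YPD.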